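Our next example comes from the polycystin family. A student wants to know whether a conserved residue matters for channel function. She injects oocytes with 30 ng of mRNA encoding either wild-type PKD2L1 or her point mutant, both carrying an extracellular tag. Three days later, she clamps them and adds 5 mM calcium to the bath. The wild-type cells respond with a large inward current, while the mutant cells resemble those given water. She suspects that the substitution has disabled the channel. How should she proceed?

Currents like these appear when an oocyte has translated the injected message, delivered enough channels to its surface, and met a stimulus that opens them. A flat trace can reflect failure at any of those stages, so we first ask whether the normal protein succeeded under the same conditions.

Sometimes it has not had time. Wild-type polycystin-2, the product of PKD2, can show nothing at days three to five and may need about 90 ng and seven days. A silent mutant of that channel would tell you little on day three. Our student, however, has the related channel PKD2L1, and her wild type is already responding strongly. Her incubation is adequate, and she should carry on with the standard comparison.

First, she confirms the mutant construct by sequencing and checks that both transcripts are intact and equally concentrated. A degraded message would give a flat trace for an uninteresting reason.

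Second, she repeats the injections in oocytes from several frogs, keeping the 30 ng dose and the three-day incubation. Each batch includes wild type, mutant and water controls.

Third, she alternates among the groups during each session, using the same holding potential and the same calcium exposure. She rejects leaky cells by a rule chosen beforehand.

Fourth, she subtracts each cell's baseline from its peak response, removes the mean response of the water controls, and divides by the corrected wild-type mean for that batch. Calcium entry also recruits the oocyte's own chloride channels, so she treats this number as an index of activity.

Finally, she stains the tag in unpermeabilized cells. Weak staining points toward a problem with production, folding or delivery. Normal staining without current points toward gating or conduction.

If the difference holds, she can report that the substitution causes loss of function in this assay, just as she suspected.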